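A measurement of size cannot tell apart two things of the same size, so expectation usually supplies the name.

Take reverse transcriptase, an enzyme that can hop between templates while copying. Hops to an intended second template are scored by product length. But the enzyme can also hop to another copy of the first, giving products of similar length and exaggerating the score.

Plant geneticists meet a similar ambiguity by a different mechanism. A PCR product of the right length suggests that introduced DNA has replaced a gene. Yet the test promises more replacements than the offspring deliver, perhaps partly because that DNA can recreate the diagnostic junction and settle elsewhere.

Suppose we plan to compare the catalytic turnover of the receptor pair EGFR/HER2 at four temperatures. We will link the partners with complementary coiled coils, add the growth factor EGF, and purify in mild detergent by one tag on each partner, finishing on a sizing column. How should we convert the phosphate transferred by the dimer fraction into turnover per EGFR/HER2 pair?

Dividing by total dimers would trust the column as others trust their bands. The unwanted twin here is EGFR paired with itself, which EGF strongly encourages. If it is the faster enzyme, we will overrate the mixed pair, and if slower, underrate it.

The two tags ought to prevent this. Yet for unknown reasons, and on limited evidence, such preparations can remain about half EGFR homodimer. Composition must therefore come before turnover.

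Proteins offer no offspring to test, so count subunits. Calibrated fluorescent tags give R, the molar ratio of EGFR to HER2. If only these dimers are present, the heterodimer share is f = 2/(R + 1). Measure homodimer turnover separately at each temperature, multiply by 1 − f, subtract that from the observed turnover, and divide by f. The answer should agree with a second preparation, also checked for composition, in which a linker replaces EGFR's dimerization arm, disrupting self-pairing while preserving HER2 binding and phosphorylation.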